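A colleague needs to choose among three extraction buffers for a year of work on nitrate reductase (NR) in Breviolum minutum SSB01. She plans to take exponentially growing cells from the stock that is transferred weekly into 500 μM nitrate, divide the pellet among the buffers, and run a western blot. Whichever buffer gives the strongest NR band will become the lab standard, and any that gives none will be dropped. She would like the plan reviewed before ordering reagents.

The starting material needs to change. Ranking buffers requires cells with plenty of NR to extract, and SSB01 maintained this way gives faint, erratic or absent bands, even during exponential growth. She could reject three good buffers, or choose one because of a chance trace of signal.

I would revise the plan as follows.

1. Wash three independent cultures into nitrogen-free f/2 and hold them there for four days.
2. Add nitrate to 500 μM as the only nitrogen source. Replacing half with ammonium leaves NR near its uninduced level.
3. Keep the flasks at 150 μmol photons per square metre per second, since darkness weakens the signal.
4. Harvest three and six hours after the addition. Leave the cells in nitrate until collection, because the band disappears within six hours without it.
5. Divide each harvest equally among the buffers, so that all three receive the same material.
6. Blot equal protein, include a lane of purified plant NR, and probe for cytochrome f as a loading control. If either control fails, fix the assay before ranking anything.
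7. Compare the bands near 110 kDa within each culture and harvest time.

The starvation and refeeding matter most, because together they give a reproducible band in this strain. She may ask whether fresh nitrate alone would save four days. That shortcut has not been compared directly with the full recipe, so I would not base a year's buffer choice on it.

If she includes her weekly stock and its lane is empty, that alone shows neither failed extraction nor a lack of nitrate assimilation. Induced cells are in a different nutritional state from the stock, but that does no harm when the question is which buffer recovers the protein. She should allow the extra four days and choose the buffer that consistently performs best on induced cells.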